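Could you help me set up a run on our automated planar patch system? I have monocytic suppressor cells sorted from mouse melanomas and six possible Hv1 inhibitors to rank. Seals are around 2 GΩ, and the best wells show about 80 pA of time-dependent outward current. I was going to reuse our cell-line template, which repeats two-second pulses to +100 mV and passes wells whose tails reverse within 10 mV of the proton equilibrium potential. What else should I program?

A quick run with that template would probably report that few of your cells have Hv1, and rank the compounds on an unrepresentative handful. On a chip, just as with a pipette, residual leak shifts the reversal of tiny tails toward zero. Remove that filter and program the following sequence.

1. Load heavily buffered solutions made with impermeant ions, with internal pH 6.2 and external pH 7.4.
2. Replace the pulses with a two-second ramp from −60 to +150 mV, delivered every 12 seconds from −80 mV. Long pulses seem hard on these cells, although this has not been quantified, so watch survival on your first chip.
3. Correct every sweep in every well separately. Fit I = aV + b over −60 to −30 mV, verify that this region is straight and below activation, and subtract the extrapolated line. Your seals contribute about 70 pA at the readout voltage, and uncorrected leak would look like drug-resistant current.
4. Average the corrected value near +145 mV over two or three steady sweeps.
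5. Exchange the external solution to pH 6.4, 6.2, 5.7 and back to 7.4. Look for reversible loss of current, with activation starting roughly 40 mV later per unit of acidification.
6. Add one compound per well at one or two concentrations. Divide plateau current by baseline, and compare with vehicle wells on the same schedule.
7. End with 200 µM ClGBI, which washes out slowly. It should remove around three quarters of the current in vehicle wells.

Pass wells with steady leak and baseline, a signal well beyond subtraction error, and recovery after acidification. Derive the cutoffs from a pilot chip, since the settings may need adjusting for your instrument and tumor model.

Follow up hits with steps and tails in transfected cells. Altered gating or internal pH can masquerade as block, although that check supports the primary-cell result only indirectly.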